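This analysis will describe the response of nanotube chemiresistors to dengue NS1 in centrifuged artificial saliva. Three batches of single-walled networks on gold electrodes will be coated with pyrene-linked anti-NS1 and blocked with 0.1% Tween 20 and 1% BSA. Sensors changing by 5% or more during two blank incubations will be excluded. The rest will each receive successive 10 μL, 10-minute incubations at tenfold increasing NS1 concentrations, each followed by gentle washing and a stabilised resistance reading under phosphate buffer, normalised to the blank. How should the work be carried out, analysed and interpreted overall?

Because each sensor sees every concentration, bound NS1 will carry forward. With tenfold steps, though, all earlier exposures total only about 11% of the current one, or roughly 0.05 log units, which will barely shift the curve.

Drift or nonspecific adsorption could also grow with successive incubations and resemble a dose response. Blocking, blank screening and reading in the same buffer make that unlikely to explain a large signal, although changes of a few percent remain ambiguous. Run some sensors through an equally long series of blank saliva, and give the NS1 series to others bearing an irrelevant antibody.

Overall, proceed as planned, keeping droplets humidified and the washing, bias voltage and stabilisation criterion constant. Calculate each sensor's percentage change from its final saliva blank and plot it against log concentration, treating readings as repeated measures and showing each batch. Fit a slope over the log-linear region, or a saturating curve if it plateaus, and estimate the detection limit from the blank series. Report exclusions by batch. A graded change exceeding the controls supports a concentration-dependent NS1 response among stable sensors in centrifuged artificial saliva, with performance in patient samples still to be established.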